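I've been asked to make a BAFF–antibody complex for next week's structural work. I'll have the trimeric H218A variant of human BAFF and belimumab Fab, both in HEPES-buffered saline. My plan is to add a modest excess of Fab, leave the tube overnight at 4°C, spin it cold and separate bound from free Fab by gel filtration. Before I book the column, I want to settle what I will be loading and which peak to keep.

The BAFF preparation in which I'd go after the pellet is concentrated 60-mer with excess atacicept. That mixture comes out of solution on ice, and I would recover the complex by redissolving the pellet in room-temperature buffer. My tube will hold a trimer and a monovalent Fab, though, and this complex remains recoverable in solution after a night at 4°C. The ordinary routine is therefore right. I'll incubate and spin as planned, inject the supernatant and pool the complex peak that elutes before the free Fab.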